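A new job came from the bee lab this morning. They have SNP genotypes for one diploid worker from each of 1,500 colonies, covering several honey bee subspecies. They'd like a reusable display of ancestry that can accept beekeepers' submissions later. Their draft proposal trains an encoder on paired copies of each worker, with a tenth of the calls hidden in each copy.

My first impulse is to hide far more than a tenth, but that adjusts the wrong thing. Hiding alone tends to misplace new individuals several times as often as flipping alleles does, whether it is moderate or extreme. The copies need wrong genotypes that look like ordinary calls.

I'll rewrite the generator so that each copy draws its own flip chance, uniformly between zero and 0.99. At a chosen marker, AA or BB turns into AB, while AB turns into AA or BB, fifty-fifty. The lab may object that such rates are absurd for bees, but this is a training exercise, and submitted samples will go through unflipped. Hiding stays as a secondary step with a separate draw, before one-hot encoding the three genotypes and missing.

I can't promise the same margin in bees. I'll run their draft against mine over several seeds, labeling held-back colonies by three nearest training neighbors. I'll also hide a common 20% of markers in groups of those colonies to see whether they form false clusters.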